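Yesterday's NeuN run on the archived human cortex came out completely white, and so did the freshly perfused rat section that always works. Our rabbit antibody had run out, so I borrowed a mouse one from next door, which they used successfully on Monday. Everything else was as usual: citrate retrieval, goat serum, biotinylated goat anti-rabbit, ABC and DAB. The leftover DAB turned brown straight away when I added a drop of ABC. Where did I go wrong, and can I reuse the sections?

Your secondary didn't match the borrowed primary. Goat anti-rabbit won't recognise a mouse antibody, so the ABC had nothing to bind. That explains the blank rat control too, and your drop test shows that the peroxidase and DAB were working.

You can very likely reuse the sections, provided they have stayed in buffer. There is no DAB deposit in the way, and much of the primary is probably still bound. Borrow biotinylated goat anti-mouse from next door, and ask what primary dilution they used.

- Wash three times for 10 minutes. Skip the retrieval, since it has already been done and more heat can strip the primary.
- Quench in 0.3% hydrogen peroxide for 15 to 30 minutes, rinse, and block in goat serum for 30 minutes. If their secondary was raised in horse, use horse serum.
- Reapply the mouse NeuN overnight at 4 °C. This may not be essential, but it is cheap insurance for archived human tissue.
- Apply biotinylated anti-mouse at about 1:200 to 1:500 for one to two hours, followed by fresh ABC and DAB, with your usual washes between steps.

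For an answer today, take the rat section and one human section straight from blocking to the secondary. If both stain well, do the same with the rest. Anti-mouse can cross-react with rat IgG, so choose a rat-adsorbed version if available, although good perfusion keeps that background low.

If the sections are already coverslipped, soak the coverslips off in xylene, rehydrate through graded alcohols and stain on the slide. Expect weaker, less even staining in thick sections, so use spares for anything quantitative.

Should the rat stain while the human tissue stays pale, suspect long formalin fixation, which some NeuN antibodies tolerate much better than others. Abcam's mouse ab104224 (1:5,000) can still work after many years, when its rabbit ab177487 may fail. This may vary between labs, so test on your longest-fixed tissue. You can also try Tris-EDTA at pH 9 for 30 minutes at about 90 °C, then reapply the primary. For comparisons across donors, stick to one NeuN antibody and match fixation times where possible.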